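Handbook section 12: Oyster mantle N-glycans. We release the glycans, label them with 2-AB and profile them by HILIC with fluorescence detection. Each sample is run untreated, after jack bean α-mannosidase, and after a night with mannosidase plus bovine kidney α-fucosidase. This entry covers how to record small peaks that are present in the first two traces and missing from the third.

Recording these peaks as fucosylated can overcount fucose. The fucosidase may contain up to about 0.2% β-N-acetylglucosaminidase, probably enough overnight to remove terminal GlcNAc and let mannosidase degrade fucose-free glycans.

1. Digest a separate aliquot with glucosaminidase, because a shift reveals terminal GlcNAc.
2. Measure the peak's mass, because fucose could also be present. Fucose adds 146.06 Da and GlcNAc adds 203.08 Da.
3. Incubate the fucosidase with a fucose-free, GlcNAc-terminated standard under your conditions, because lots vary.
4. Leave the peak out of fucosylation totals until fucose is confirmed.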